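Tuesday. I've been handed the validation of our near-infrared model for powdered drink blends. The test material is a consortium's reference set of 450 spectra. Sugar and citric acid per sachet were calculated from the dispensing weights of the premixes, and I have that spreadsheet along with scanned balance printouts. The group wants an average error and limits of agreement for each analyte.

I could just subtract the columns, but what am I subtracting? The spectrometer saw powder, whereas the reference comes from numbers somebody typed. If 3.20 g of premix became 320 g, everything it supplies is overstated and our model takes the blame.

Would one slip matter? With k errors of size E among n samples, the residual SD grows from s to about sqrt(s² + kE²/n). Here a single error of 100s would nearly quintuple it. So I'll check the consortium's numbers before opening any predictions.

First I need quartiles and extremes, to spot contents that couldn't fit in a sachet. That won't catch everything, so I'll also compare each premix with its normal dose and redo the sums. The printouts give me independent evidence for repairs, after which I'll recalculate both analytes. Unusual but authentic blends stay in. Corrupt records I can't reconstruct come out, with reasons logged.

My table will show original and corrected references side by side, with repair and exclusion counts. Each gets mean(|d|) and mean(d) ± 1.96 × SD(d), where d is predicted minus reference. I can't know the effect beforehand. If nothing turns up, one evaluation will do.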